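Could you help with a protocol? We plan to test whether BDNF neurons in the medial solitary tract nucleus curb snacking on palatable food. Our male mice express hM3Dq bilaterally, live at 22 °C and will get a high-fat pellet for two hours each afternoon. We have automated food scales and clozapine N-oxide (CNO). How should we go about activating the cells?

Your measure of success is an animal doing less, and you are free to choose how hard to stimulate. That combination needs care, because heavy stimulation can depress the whole body, taking the behaviour of interest down with it. An untouched pellet would then make these neurons look like a stronger brake on snacking than they are.

The customary 1 mg/kg CNO is enough to cool these mice and cut their energy expenditure, probably by inducing a torpor-like state. Start in calorimetry cages, comparing vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Check temperature beforehand and at 2 and 24 hours. Read expenditure hourly, since a brief dip could span your entire snack session. Expect about 0.03 mg/kg to suit, but use whichever is the lowest dose that reduces eating while sparing both measures in your mice.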